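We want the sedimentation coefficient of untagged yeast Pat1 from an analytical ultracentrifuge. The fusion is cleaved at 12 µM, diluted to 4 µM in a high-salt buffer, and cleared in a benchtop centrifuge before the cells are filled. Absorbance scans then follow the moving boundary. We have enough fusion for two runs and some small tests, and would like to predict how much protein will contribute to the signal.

Start from a mass balance. Let C be the total protein concentration and S the concentration that remains dissolved alongside condensates. In a simple equilibrium picture, clearing removes the excess, so the recovered fraction is

f = S/C when C exceeds S, and f = 1 otherwise.

Pat1 condenses below 1 µM. At C = 4 µM, f is therefore less than about a quarter, despite the threefold dilution. Useful recovery requires raising S. Salt and glycerol do not dissolve Pat1 condensates, but arginine does.

The equation also assumes that material leaves the dense phase freely. As condensates age, this becomes less true: a day-old sample needs more arginine than an hour-old one, and fibrillar material may not return. Thus f depends on both arginine and delay. The model cannot supply the dose, so measure it while the delay is short.

1. Reserve most of the fusion. Cleave test portions at the working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.
2. Within an hour of condensation, try pH-adjusted arginine at 0, 50, 100, 250, 500 and 750 mM as a starting range, with salt and glycerol comparisons. Hold C fixed.
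3. Examine by microscopy and spin. Band intensity tracks concentration, so equal gel loadings give f = supernatant Pat1 band / unspun Pat1 band.
4. Select the least arginine for which f approaches one. After verifying protease activity, cleave the main sample in it, making the delay zero.
5. Maintain that arginine during tag removal, clearing and the run, because S falls again without it. Start the same day, match the reference buffer, and correct for its density and viscosity.

A value of f near one establishes only solubility. Check for aggregates, compare mass and ideally binding with never-condensed protein, and use the second run at another arginine concentration to test whether it weakens native oligomers.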